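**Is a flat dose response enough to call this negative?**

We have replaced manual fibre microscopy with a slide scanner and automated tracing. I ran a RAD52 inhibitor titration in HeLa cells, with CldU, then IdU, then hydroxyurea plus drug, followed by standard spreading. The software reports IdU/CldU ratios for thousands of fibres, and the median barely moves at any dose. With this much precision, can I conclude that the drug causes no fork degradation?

**Best answer**

Not yet, because the scanner sees the same antibody signal that you do. When resection takes one strand of a reversed arm, the remaining labelled strand still draws the whole line. Neither ratios nor extra fibres recover that missing information.

Change the preparation by adding S1 nuclease to clear the leftover single strand. After hydroxyurea, give the attached cells 5–10 minutes in permeabilisation buffer with 0.5% Triton X-100. Rinse with PBS and then S1 buffer, made from 50 mM NaCl, 30 mm sodium acetate, 10 mM zinc acetate and 5% glycerol at pH 4.6. Use 20 U/mL enzyme for half an hour at 37°C, then wash, scrape, pellet and spread.

Include a no-enzyme well and a 50 µM mirin pair at each dose, including zero. Export IdU lengths from two-colour fibres and compare with identically processed vehicle. A drop seen only with S1, and prevented by mirin, suggests MRE11-dependent degradation.

Gaps and breaks can mislead you, so add native nascent-versus-parental IdU staining and neutral comets. The RAD52 observation is not widely replicated, and your curve could stay flat.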